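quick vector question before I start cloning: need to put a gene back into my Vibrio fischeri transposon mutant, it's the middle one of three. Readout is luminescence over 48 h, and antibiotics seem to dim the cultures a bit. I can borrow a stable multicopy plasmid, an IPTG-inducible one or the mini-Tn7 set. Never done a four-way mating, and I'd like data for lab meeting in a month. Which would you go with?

I'd go with mini-Tn7. It gives you a stable single copy with no antibiotic needed during the 48 h assay, and a month is realistic if cloning goes smoothly. The four-way mating is just one mixed spot of cells.

- First check that the Tn7 marker differs from your transposon's, since both often use erythromycin.
- Clone the gene with its ribosome binding site behind the operon's promoter or a modest constitutive one, as a middle gene probably lacks its own.
- Mix about 100 µL each of donor, transposase helper, conjugation helper and recipient. Wash, spot on LBS and leave overnight at 28 °C. Plate on selective LBS at room temperature to discourage E. coli, restreak, and confirm insertion by PCR next to glmS.
- Compare with wild type and mutant carrying empty Tn7, and report light per OD.

Clone into the stable multicopy plasmid in parallel as your backup. It becomes first choice if the markers clash or the mating fails twice. Run it without antibiotic and check retention by plating at 48 h. The IPTG plasmid is better only if the gene proves toxic or you want a dose response. Either plasmid might recombine at the mutant locus and switch gene three back on, so before crediting plasmid rescue to gene two, check the locus by PCR and gene three by RT-qPCR.

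If rescue fails or is partial, suspect polarity on the third gene and supply genes two and three together.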